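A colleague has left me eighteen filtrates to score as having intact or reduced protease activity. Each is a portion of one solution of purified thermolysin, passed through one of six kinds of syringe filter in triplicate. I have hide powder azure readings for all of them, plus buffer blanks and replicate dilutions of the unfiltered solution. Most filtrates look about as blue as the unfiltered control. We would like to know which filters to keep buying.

Can I take a strong blue signal at face value? I would hesitate if these were culture filtrates from different Pseudomonas aeruginosa strains being compared with lasR genotype. Those contain varying mixtures of proteases, and hide digestion can stay high when much of the LasR-regulated activity has gone. That job calls for casein and elastin.

My tubes all contain the same single purified enzyme. Nothing else in them can digest the powder, and there is no strain background to make the control unrepresentative. If thermolysin has stuck to a membrane, less dye will be released within the assay's working range. Extra substrates would only measure the same loss again, so I will use the readings I have.

I will subtract the buffer blank, plot the dilution curve and make sure that the samples fall below any plateau. Then I will read off each filtrate's activity as a fraction of the unfiltered solution and average by filter type. Losses beyond replicate scatter get marked reduced. The rest are intact, and those filters go on the order.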